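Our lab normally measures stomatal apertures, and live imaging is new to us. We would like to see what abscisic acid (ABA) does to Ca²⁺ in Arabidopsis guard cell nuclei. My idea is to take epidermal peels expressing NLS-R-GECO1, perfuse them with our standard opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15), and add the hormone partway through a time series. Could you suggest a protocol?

You will need a second bottle of that buffer, prepared without CaCl₂, for the baseline. With your standard recipe flowing over Arabidopsis peels, guard cell nuclei show Ca²⁺ fluctuations ahead of any ABA. You would have no steady resting level, and you could not assume that subsequent peaks came from the hormone. This activity depends on the added calcium, and leaving it out largely prevents it. No chelator is required, and you will still see fluctuations after ABA.

1. Give the peels 3 h of constant light in your standard buffer to open the stomata.
2. Transfer them to the chamber, perfuse from the second bottle, and record for 5 min at one image every 10 s.
3. Continue imaging for 45 min in 20 µM ABA, or in vehicle alone for control peels.
4. Apply 100 mM CaCl₂ for the last 5 min to verify that the sensor works.

Express each trace as (F − F₀)/F₀, taking F₀ as the mean over the 5 min recorded without added CaCl₂.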